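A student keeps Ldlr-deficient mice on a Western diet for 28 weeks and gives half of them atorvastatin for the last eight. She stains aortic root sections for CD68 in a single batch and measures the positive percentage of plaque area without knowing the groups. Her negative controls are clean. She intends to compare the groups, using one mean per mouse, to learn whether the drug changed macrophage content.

**1. When can a macrophage stain conceal a statin's effect?**

This can happen with Mac-2, which marks only some plaque macrophages. Their share drops with lesion progression and climbs with statins, potentially offsetting a fall in total numbers.

**2. Does that concern apply to her slides?**

It does not. She used CD68, which detects macrophages whether or not they carry Mac-2.

**3. How should she proceed?**

She should compare the per-mouse means as intended and report the difference in CD68-positive area, with its confidence interval, as her estimate of the change in macrophage content.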